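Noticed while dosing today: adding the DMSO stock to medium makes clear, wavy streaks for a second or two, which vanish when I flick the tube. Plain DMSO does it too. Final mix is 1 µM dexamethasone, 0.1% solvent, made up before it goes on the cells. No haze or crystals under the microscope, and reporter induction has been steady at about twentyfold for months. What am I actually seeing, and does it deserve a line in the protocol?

You're seeing schlieren, which are harmless mixing lines. DMSO has a higher refractive index than medium, so light bends where the two haven't yet blended. That's why plain DMSO does it too, and why flicking clears it.

Precipitation would look cloudy or grainy, and 1 µM dexamethasone is far below its solubility limit. With your steady induction, there's nothing to change.

It deserves a line only to reassure newcomers and keep the mixing consistent, for example:

- Add the DMSO stock to medium and mix immediately, before applying to cells. Clear, wavy streaks are normal and disappear on mixing.
- Remake the dilution if haze or crystals persist.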